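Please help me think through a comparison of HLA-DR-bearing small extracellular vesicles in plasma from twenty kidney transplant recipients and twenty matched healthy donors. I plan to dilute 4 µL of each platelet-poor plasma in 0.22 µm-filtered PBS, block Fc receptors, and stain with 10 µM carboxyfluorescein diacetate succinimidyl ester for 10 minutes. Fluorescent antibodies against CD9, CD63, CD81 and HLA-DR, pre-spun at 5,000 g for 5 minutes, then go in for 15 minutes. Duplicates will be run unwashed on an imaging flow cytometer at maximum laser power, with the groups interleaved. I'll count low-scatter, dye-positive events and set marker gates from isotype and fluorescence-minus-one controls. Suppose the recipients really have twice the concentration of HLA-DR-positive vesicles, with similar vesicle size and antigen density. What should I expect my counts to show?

The ratio survives any detection loss that removes the same fraction from both groups. With similar vesicle size and antigen density, missing the smallest or dimmest vesicles should cancel in this way.

Reagent particles would not cancel, because they add counts. A 5,000 g spin leaves small antibody aggregates, and isotypes need not aggregate like the specific antibody. Background equal to the healthy signal would reduce twofold to 1.5-fold, whereas background at a tenth of it would give about 1.9-fold. However, a counted event must be low-scatter, dye-positive and HLA-DR-positive. The dye is essentially nonfluorescent until its acetates are cleaved, dye particles alone lack the antibody signal, and antibody clumps added afterwards should acquire little dye. Requiring a tetraspanin tightens this further, so the smaller background is more plausible.

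Recipient plasma may also contain more lipoproteins, owing to immunosuppressants or impaired renal function. These could inflate total dye-positive counts and distort percentages, but they lack HLA-DR. They would materially affect its absolute count only if crowding caused frequent coincidence, which imaging and a short dilution series can reveal.

The expected result is therefore roughly twice as many HLA-DR-positive vesicles in recipients, perhaps slightly less, with overlap between individuals. Counts should be reported per volume of original plasma and understood as the detectable fraction. A buffer-plus-reagents tube and detergent-lysed stained plasma will confirm that background is small.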